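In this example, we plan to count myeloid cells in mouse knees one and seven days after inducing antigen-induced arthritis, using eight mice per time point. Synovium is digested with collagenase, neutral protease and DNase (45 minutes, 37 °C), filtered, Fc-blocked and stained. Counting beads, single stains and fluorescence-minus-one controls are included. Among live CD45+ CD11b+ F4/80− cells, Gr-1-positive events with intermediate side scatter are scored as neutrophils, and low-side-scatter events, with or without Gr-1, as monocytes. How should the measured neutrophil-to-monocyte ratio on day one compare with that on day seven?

Your Gr-1 signal reports both Ly6G and Ly6C, so inflammatory monocytes will stain alongside neutrophils. If Gr-1 alone defined neutrophils, that would be a real problem. Here, though, side scatter makes the distinction: granular neutrophils scatter more than monocytes, and you count low-scatter cells as monocytes whether or not they stain. If there were no neutrophils at all, you would see a low-scatter population with variable Gr-1 and only a thin tail entering the neutrophil gate, rather than a distinct, Gr-1-bright cloud at higher scatter.

Activated monocytes can gain scatter and degranulated neutrophils can lose it, so some events will cross the boundary. To erase a likely severalfold change in the ratio, however, a large share would have to be misassigned, and differently on the two days. Modest overlap would mainly shrink the contrast. Eosinophils are also unlikely to fill the gate, since they generally have higher scatter and some F4/80.

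The other thing I considered is that the F4/80-negative gate hides monocytes as they mature into macrophages. That lowers the day-seven monocyte count and pushes that day's ratio upward. It would have to offset the substantial decline in neutrophils after the acute peak, which is unlikely while the inflamed synovium is still recruiting monocytes. It does mean that your denominator represents F4/80-negative monocytes, rather than the whole monocyte and macrophage compartment.

You should find a clearly higher neutrophil-to-monocyte ratio on day one than on day seven. Antigen challenge brings a rapid, neutrophil-dominated influx, and by a week the infiltrate has shifted toward mononuclear cells, although the ratio needn't fall below one. Your gates are adequate for that comparison. Keep their boundaries consistent across days, and report bead-derived counts per knee alongside the ratio to show how much each population contributes to the fall.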